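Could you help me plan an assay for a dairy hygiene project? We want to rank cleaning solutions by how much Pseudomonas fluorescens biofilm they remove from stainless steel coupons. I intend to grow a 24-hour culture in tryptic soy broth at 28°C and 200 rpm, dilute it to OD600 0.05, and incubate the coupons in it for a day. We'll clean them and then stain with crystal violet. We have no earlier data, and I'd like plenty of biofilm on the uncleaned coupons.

Before you settle the protocol, test whether the starter should be shaken at all. Setting the OD fixes the starting density, but the way a starter was grown can still change the biofilm that follows. In Acinetobacter baumannii on glass, static starters give much more at 24 hours than shaken ones of matched density. That has not been established for your organism or for steel, so a short comparison is worthwhile.

1. Split one culture into two starters with the same broth, vessel and volume. Grow both for 24 hours at 28°C, one at 200 rpm and the other standing still.

2. Mix both in the same way, measure their OD600, and dilute each directly to 0.05 in fresh broth. The amount to transfer is 0.05 multiplied by the final volume and divided by the reading. For example, 50 mL would need 2 mL of a starter reading 1.25.

3. Give each suspension several identical coupons, in equal volumes and the same orientation. Put others in sterile broth as blanks. Incubate them together for 24 hours at your assay temperature.

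4. Process all the coupons alike. Dry them, stain with 0.04% crystal violet for 20 minutes, and rinse several times with distilled water. Extract the dye into equal volumes of 33% acetic acid, read at 600 nm, and subtract the blanks.

5. Do this on three separate days with fresh cultures. If the static starter consistently gives more staining, adopt it. Otherwise, take whichever starter gives the more reproducible readings.

If there is no time for the comparison, make static starters your first choice.

Once you have chosen, keep the starter's broth, vessel, volume, age and mixing fixed. Changing starter conditions between cleaners could make one look better merely through having less biofilm to remove. Use the chosen condition for the entire ranking, and score each cleaner against uncleaned coupons from the same inoculum.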